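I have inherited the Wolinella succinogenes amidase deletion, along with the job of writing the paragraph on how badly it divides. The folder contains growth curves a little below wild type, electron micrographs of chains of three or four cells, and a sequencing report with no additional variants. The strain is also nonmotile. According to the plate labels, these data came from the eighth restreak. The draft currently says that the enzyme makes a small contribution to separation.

What did it look like seven restreaks earlier? Mutants of this kind can recover considerably within roughly five passages with no suppressor showing up in sequencing, so the report cannot settle that. Nor can the lack of motility, since one defect can persist while others fade.

I find no early vial, so I will rebuild the deletion. I will freeze several independent colonies immediately, making sure to include the small and tacky ones, and log every passage from transformation onward. First measurements will be on plates, as a badly affected isolate may fail in broth.

Next I will restreak mutants and parent at least eight times, banking intermediates, and revive early and late stocks together with little regrowth. I need full chain-length distributions from gentle wet mounts, clumps included. Long tangles might never have reached those electron microscopy grids.

I will also sequence both ends and complement, though neither certifies the original severity. This behavior is known only qualitatively from one species, so I cannot adjust the old numbers. If the stages differ, I will report both and lead with the earliest. Meanwhile, the draft will say that the strain was passaged and its initial defect may have been greater.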